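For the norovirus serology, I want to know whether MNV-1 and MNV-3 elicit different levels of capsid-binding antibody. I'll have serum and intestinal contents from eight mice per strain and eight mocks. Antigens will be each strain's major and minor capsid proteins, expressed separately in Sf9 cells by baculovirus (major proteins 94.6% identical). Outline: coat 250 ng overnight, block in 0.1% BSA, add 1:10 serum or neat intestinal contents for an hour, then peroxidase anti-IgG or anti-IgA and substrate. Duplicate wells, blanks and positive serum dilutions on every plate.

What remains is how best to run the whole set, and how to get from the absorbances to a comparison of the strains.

Separately made antigens can differ in purity, folding or degradation, and even a twofold difference in usable coating could mimic a strain effect if each group were tested only against its own virus. Here, however, both sets of antigens are available, and major proteins that are 94.6% identical should cross-react substantially. When every sample is tested on both, a poor preparation lowers the signal for both groups and cannot by itself create a difference between them. A gel of the preparations is a sufficient preliminary check.

Saturation also deserves a look, because 1:10 serum may put strong responders on the plateau. The positive serum dilutions will reveal this, and affected samples can simply be diluted further.

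The whole set should therefore be run against all four antigens. Each plate can hold one antigen and one specimen type, with all 24 mice in duplicate occupying 48 wells and leaving room for blanks and standards. That makes eight plates for serum IgG and intestinal IgA, with groups interspersed, development times fixed and intestinal contents prepared at a constant weight per volume. Subtract blanks, average duplicates and interpolate relative units from a four-parameter standard curve, using the mocks to define background. IgA needs an IgA-positive reference, such as pooled positive contents. Compare log units between infection groups within each antigen, with the mouse as the unit. A group that is higher on both strains' antigens has more capsid-binding antibody, whereas each group leading on its own antigen indicates strain specificity.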